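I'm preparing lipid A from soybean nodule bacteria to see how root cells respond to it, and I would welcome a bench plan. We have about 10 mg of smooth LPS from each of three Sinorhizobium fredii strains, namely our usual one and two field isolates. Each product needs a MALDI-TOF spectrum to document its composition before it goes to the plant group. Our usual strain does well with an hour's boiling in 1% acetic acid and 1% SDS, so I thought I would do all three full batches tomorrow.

Hold back the full batches for a day or two. The most valuable thing you can do is establish that each field isolate cleaves, because success with your usual strain does not guarantee it. A stubborn LPS can take something like four times as much acid and SDS for four times as long. MALDI scarcely sees intact LPS, so you could hand over a small, atypical fraction with a convincing spectrum.

1. Set aside spare LPS, and give a small sample of all three strains your normal treatment. The usual strain is your positive control.
2. Separate equivalent amounts of hydrolyzed and original LPS by SDS-PAGE, adding a lane with a tenth as much original material. After silver staining, any surviving ladder should be weaker than that lane, which implies at least about 90% cleavage.
3. If an isolate keeps its ladder, heat it at 100°C in 2% acetic acid and 2% SDS. Withdraw samples for the gel at one, two, three and four hours. If none is clear, repeat with 4% of both.
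4. Commit each batch to the least aggressive treatment that eliminated its ladder. Strains that passed initially stay on your normal recipe, as needless hydrolysis harms the product.
5. For an isolate that needed more, purify LPS afresh and hydrolyze it another way, using 1 M acetic acid at 100°C for 1.5 to 4 hours. The two spectra should match closely.
6. Examine the spectra for missing acyl chains, phosphate (80 Da) and, if present, aminoarabinose (131 Da). Both acid routes could inflict the same damage, so also put your usual strain through the stronger treatment and see what changes.
7. Send the plant group the exact conditions with each vial.

Little is known about how common resistance is, and core structure is only a suspected explanation. Both isolates may well pass the first gel, in which case you can proceed immediately.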